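When does finding a label fail to locate the thing you labelled?

Biochemists mark zinc sites in proteins with rabeprazole-type probes. The attachment is an exchangeable disulfide bond, so a neighbouring subunit's thiols can take the probe over. The real target then looks faint, and its partner appears to have reacted.

Imaging scientists follow injected cells by loading them with radioactive metal. Metal freed from dying cells circulates and lodges in the skeleton, so the scan suggests more migration to bone than occurred.

Each label remains detectable after moving to a new holder.

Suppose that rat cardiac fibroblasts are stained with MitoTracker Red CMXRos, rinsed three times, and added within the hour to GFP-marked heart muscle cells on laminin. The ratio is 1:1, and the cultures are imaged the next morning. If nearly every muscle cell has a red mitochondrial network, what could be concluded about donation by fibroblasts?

Here again, origin is read from a label that has had time to relocate, which tends to exaggerate spread.

| Part | Protein assay | Body scan | Co-culture |
|---|---|---|---|
| First holder | Target subunit | Injected cells | Fibroblast mitochondria |
| Escape | Bond exchange | Cell death | Dye leakage |
| New holder | Partner subunit | Bone | Muscle mitochondria |

Donation would remain unproven. Leaked dye could reach every muscle cell, and uniform staining of whole networks points that way.

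Rinses mainly remove external dye, so stained donors need about a day in dye-free medium before co-culture. Stain the day before, rinse with PBS, wash five times with medium, and rest the attached cells overnight to 24 hours. Wash twice more after harvesting.

This timing rests on Deep Red in a few other cell types, so test it here. Keep rested fibroblasts above muscle cells in a 0.4 µm insert for the whole assay, and require a signal close to that with unstained donors. Then score discrete labelled organelles, and confirm with a mitochondrially targeted fluorescent protein.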